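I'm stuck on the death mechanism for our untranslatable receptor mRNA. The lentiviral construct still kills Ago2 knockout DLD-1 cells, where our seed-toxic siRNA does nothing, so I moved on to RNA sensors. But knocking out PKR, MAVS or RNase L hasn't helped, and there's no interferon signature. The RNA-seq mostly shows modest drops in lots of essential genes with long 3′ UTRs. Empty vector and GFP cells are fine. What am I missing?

You may have ruled out RNAi too early. Ago2 loss can block a transfected siRNA while expressed RNAs stay seed-toxic, probably through other Argonautes. Modest drops across long 3′ UTRs look like seed repression by fragments of your mRNA.

This mismatch may not hold in DLD-1, so test two seed-toxic lentiviral shRNAs against scrambled in parental and knockout cells, matching your construct's selection and timing. If they still kill the knockout, RNAi remains possible. If they kill only parental cells, that argues against it.

Run Sylamer on your existing RNA-seq, controlling for UTR length, and see whether enriched sites complement your transcript. Then express the T6B peptide, which blocks TNRC6 recruitment by all Argonautes, alongside its nonbinding mutant. Rescue would implicate RISC. If it's partial, remove Ago1 and Ago3 from your knockout.

Sequence small RNAs from a pan-Ago pulldown before the cells die, then mutate any construct regions supplying abundant guides. If the seeds belong to endogenous miRNAs instead, suspect altered RISC loading. Should triple knockouts still die, repeat the shRNA controls and check for Ago4 compensation, then map the toxic region by deletions.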